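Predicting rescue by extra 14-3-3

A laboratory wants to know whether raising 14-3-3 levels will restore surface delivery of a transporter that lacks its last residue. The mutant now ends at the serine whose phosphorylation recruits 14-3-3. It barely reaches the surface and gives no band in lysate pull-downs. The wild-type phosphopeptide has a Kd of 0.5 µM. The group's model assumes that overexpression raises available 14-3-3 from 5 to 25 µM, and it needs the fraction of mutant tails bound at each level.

The serine is still present, and both negative results depended on cells phosphorylating it. The missing residue can serve the kinase as well as 14-3-3, so these results cannot supply a Kd. Entering a huge Kd would wrongly suggest that enough partner must eventually fill every tail.

1. Scale from the parent. Multiplying by roughly 3 to 25 gives a provisional Kd of 1.5 to 12.5 µM. This range rests on very few tails and needs checking.

2. Measure the affinity. Titrate about 10 nM labelled synthetic mutant phosphopeptide with 1 nM to 100 µM gamma or eta, including an unphosphorylated control. Fit signal = baseline + amplitude × P/(Kd + P), where P is the 14-3-3 concentration. Refine around the midpoint, and repeat with the isoform to be overexpressed.

3. Measure the phosphorylated fraction, f. Run cell extracts on phosphate-affinity gels beside phosphatase-treated and serine-to-alanine controls. Compare the tails in a short kinase reaction too, because a long one lets a poor substrate catch up.

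4. Calculate occupancy as f × P/(Kd + P), assuming excess partner. Suppose, for illustration, that Kd is 5 µM and f is 0.3. Overexpression then moves occupancy from 0.15 to 0.25, and no amount of partner takes it above 0.3 unless f changes. A fully phosphorylated wild type would already be near 0.9. Phosphorylation sets the ceiling, so it matters most to this prediction.

5. Measure f again during overexpression. Bound 14-3-3 may protect the phosphate and lift that ceiling.

6. Compare a weakly binding, functional native tail in the same binding assay. If the mutant binds at least as well, affinity alone does not explain its retention. Consider COPI retrieval too, which phosphorylation itself can block.

If binding remains in the low micromolar range and f stays low, predict only limited rescue.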